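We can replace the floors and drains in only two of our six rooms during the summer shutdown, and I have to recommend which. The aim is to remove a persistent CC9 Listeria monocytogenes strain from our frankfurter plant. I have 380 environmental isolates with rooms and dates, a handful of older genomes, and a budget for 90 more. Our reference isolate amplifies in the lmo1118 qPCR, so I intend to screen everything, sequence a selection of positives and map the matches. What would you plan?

The most important change is to exclude an isolate only when it is positively identified as something else. Members of one clone can be nearly identical yet differ in having lmo1118. A room colonised by the version without it would look free of your strain and go unrepaired.

Losses might be negligible or approach a third. Evidence for the high end is limited to one clone, so measure your own.

1. List the clonal complexes (CCs) recorded at your plant, falling back on those common in meat processing. Look for marker loss in your older genomes.

2. Calibrate each assay with known positive and negative isolates at similar DNA input, such as 5–15 ng per reaction. Put the Ct cutoff just above the early group of true positives. Wrong-CC signals can appear several cycles later and still pass a published cutoff, so leave intermediate values unassigned.

3. Screen all 380 for CC9 and retain the positives.

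4. Test the negatives for one other CC at a time, starting with the most frequent and removing only clear positives. Expect less benefit if you have many unexpected CCs.

5. Confirm that the remainder are L. monocytogenes and book their sequencing first.

6. Use the other slots for CC9 positives across rooms and dates, plus a few excluded isolates to test the exclusions. If slots run short, sample both candidate groups and mark the rest unresolved.

7. Call matches by genome-wide distance to the reference, ignoring marker status.

8. Estimate the share of CC9 missed as Uf/(P + Uf), where P is the number of marker positives, U the number unassigned, and f the fraction of sequenced unassigned isolates that are CC9. Search the missed isolates' reads for lmo1118 to separate deletion from PCR failure, as this region can assemble poorly.

Then map confirmed matches and unresolved candidates separately. Favour rooms where matches recur over time, allowing for how often each room was swabbed.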